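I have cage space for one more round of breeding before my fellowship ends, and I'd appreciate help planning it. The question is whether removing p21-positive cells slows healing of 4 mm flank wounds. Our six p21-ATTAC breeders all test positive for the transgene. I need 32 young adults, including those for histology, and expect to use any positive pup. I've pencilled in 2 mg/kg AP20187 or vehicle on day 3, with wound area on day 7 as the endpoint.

Spend that round producing homozygotes. A single injection at your dose may leave heterozygotes healing normally, most likely through insufficient caspase expression.

Start with genomic qPCR on all six breeders, using a reference gene and a known heterozygote as calibrator. A 2^(−ΔΔCt) value around two identifies a homozygote. For 32 homozygotes, budget 32 pups if both parents are homozygous, about 64 if one is, and about 128 if both are heterozygous. Randomize them between drug and vehicle, and add wild types receiving drug.

Next, move the injection to just before the punch. Cells at the margin begin making p21 from existing mRNA in around 90 minutes, and removing them on day 3 is likely too late. Your endpoint should be the fraction of starting area still open on days 1–3.

This pattern is thinly documented and has not held in every lab. Use your first few mice to check p21 protein at 24 hours, with separate dermal and epidermal counts, before committing the rest.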